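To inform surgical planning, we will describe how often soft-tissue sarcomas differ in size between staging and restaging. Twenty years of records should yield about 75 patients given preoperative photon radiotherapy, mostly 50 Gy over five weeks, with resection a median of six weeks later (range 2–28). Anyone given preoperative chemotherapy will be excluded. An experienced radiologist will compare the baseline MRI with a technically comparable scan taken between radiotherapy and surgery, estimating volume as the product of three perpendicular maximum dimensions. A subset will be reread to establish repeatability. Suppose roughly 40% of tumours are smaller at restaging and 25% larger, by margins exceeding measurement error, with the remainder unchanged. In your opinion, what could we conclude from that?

The obvious reading is that about two thirds of these sarcomas measurably change size between staging and restaging, and that a substantial minority get bigger. With 75 patients, the 95% confidence intervals would be roughly 30–50% for shrinkage and 15–35% for enlargement. Even at the lower limit, enlargement is common enough to matter to a surgeon.

The main thing that could undo this is a change produced by the measurement itself. Multiplying three diameters overstates the volume of a rounded mass, but that factor largely cancels when each tumour is compared with itself. The scans are technically comparable, and only differences exceeding measurement error are counted, so noise is an unlikely explanation for proportions this large.

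The cause of the changes is less certain. A tumour may grow before radiotherapy starts or during a long wait afterwards, or swell through haemorrhage, oedema or necrosis. That would matter if the claim concerned response to radiation or viable tumour burden. Here, the question is how often the mass to be removed differs in size from the one originally staged, and a larger mass needs reassessment whatever enlarged it. The spread of timings is part of the practice being described, and reporting the scan intervals will let other centres judge how well the figures apply to them.

The straightforward conclusion therefore holds. Among patients who have preoperative radiotherapy without chemotherapy and proceed to resection, roughly 40% of tumours are smaller at restaging, 25% are larger and 35% are unchanged. The baseline MRI often no longer represents the tumour's size, which supports planning the operation with a scan taken after radiotherapy.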